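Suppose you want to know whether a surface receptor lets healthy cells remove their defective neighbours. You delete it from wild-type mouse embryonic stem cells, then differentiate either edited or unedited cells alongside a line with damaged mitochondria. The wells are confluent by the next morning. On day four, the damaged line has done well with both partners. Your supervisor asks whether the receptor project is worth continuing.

Replate at around 20,000 cells/cm² before deciding, and supply fresh medium with 0.2 mM proline each day. You cannot detect a loss of killing when your control kills nothing. Losers die when proline represses their lifesaving stress response, and confluence shields them, most likely by draining that proline. Reports conflict, so verify this yourselves with a twofold step in each direction. Divide the losers' fold growth in company by their fold growth alone, and subtract from one. Once unedited partners give a clearly positive score, you can judge the receptor.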